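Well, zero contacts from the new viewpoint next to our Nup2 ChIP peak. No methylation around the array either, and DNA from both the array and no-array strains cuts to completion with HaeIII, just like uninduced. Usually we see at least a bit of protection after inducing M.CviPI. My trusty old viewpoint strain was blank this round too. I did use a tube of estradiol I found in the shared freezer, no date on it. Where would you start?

I'd start with the estradiol. Your old strain failing too, with no HaeIII protection anywhere, points to failed induction. Make a fresh 10 mM stock in ethanol and keep dated aliquots at -20 °C.

Split a culture of the old strain into fresh estradiol, the suspect tube and ethanol alone, using your usual dose and time. Repeat the digest, including previously protected DNA if you have any.

If fresh stock restores protection, rerun the experiment. If not, check M.CviPI expression by RT-qPCR or western. If it's absent, restreak from frozen stocks, remake the medium and confirm the activator and methylase constructs. If it's present, try less HaeIII and sequence the methylase.

Your Nup2 viewpoint hasn't really been tested yet, so keep it, and confirm protection before making more libraries.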